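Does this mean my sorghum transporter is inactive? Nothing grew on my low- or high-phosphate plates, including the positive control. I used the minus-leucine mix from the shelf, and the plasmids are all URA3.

No, this tells you nothing about your transporter yet, because the dropout mix is almost certainly the problem. URA3 plasmids need minus-uracil medium. Many lab yeast strains are leu2 mutants, so without leucine nothing grows at any phosphate level, including the positive control.

Remake the plates with minus-uracil mix at the rate on the label, 2% sugar, and phosphate-free yeast nitrogen base, making sure it includes ammonium sulfate or adding 5 g/l. Add KH2PO4 to your chosen levels. For a pho84 mutant, 20, 50 and 100 µM is a useful low range, with about 7 mM as the high control, while a quintuple knockout is worth testing at 1 mM too. Balance potassium with KCl, buffer to about pH 5.5 with MES, and use agarose or washed agar, since ordinary agar can contribute phosphate. Simply adding leucine to the old plates would allow growth, but the uracil in that mix would leave your plasmids unselected.

Check which medium you used for the transformations and precultures as well. If it contained uracil, restreak on minus-uracil plates or retransform. Then spot washed cells in tenfold dilutions from OD600 0.5, using three independent transformants alongside empty vector and the positive control, and give them three to five days at 30°C.

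To confirm the diagnosis while you prepare, patch the positive control on two old high-phosphate plates, one spread with leucine to about 100 mg/l. Growth only with leucine settles it. If neither grows, or your strain turns out to be Leu+, check the nitrogen source and the sugar. Constructs with a GAL promoter need galactose, whereas strains kept alive by GAL-driven PHO84 are precultured on galactose and tested on glucose.

A negative result for the sorghum protein only counts once the positive control clearly outgrows empty vector. Even then, check that it reaches the plasma membrane before calling it inactive. In a quintuple knockout, also retest with and without 1 mM glycerol-3-phosphate, which supports basal growth and may let a weak transporter show a phosphate-dependent advantage over empty vector.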